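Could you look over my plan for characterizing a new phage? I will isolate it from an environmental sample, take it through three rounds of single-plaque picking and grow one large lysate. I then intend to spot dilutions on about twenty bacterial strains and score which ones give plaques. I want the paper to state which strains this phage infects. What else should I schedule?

Schedule sequencing of that large lysate, because spot tests measure everything in the tube. Three rounds of picking can leave two unrelated phages together, as has happened in a soil myovirus stock grown on a field isolate identified as *Paenibacillus larvae*. Nobody knows how often other systems do this, so check yours.

Extract DNA from the batch you will spot, and assemble all the reads de novo. Unrelated phages assemble separately when each has more than 100-fold coverage, though a rare or closely related one may be missed. Examine every well-covered contig, and view the reads wherever the assembly looks odd.

If there is one phage genome with no mixed bases, credit the results to that phage, using PCR to confirm any sparse plaques on new strains. Otherwise, try regrowing each member from a plaque that tests positive for it alone, on a host carrying neither. Then verify those stocks and repeat the panel.

Head your table with the lysate's batch name, and substitute a phage name only when the sequence supports it.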